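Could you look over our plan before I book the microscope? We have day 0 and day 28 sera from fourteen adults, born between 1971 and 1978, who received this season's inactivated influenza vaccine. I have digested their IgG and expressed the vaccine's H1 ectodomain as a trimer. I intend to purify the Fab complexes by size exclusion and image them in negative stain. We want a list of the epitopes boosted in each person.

Express two more H1 trimers first, one from 1977–1986 and one from around 1999. Your donors probably met similar strains. The vaccine can recall those memory cells through avidity even when their Fabs bind it too weakly to survive purification, so your present plan could undercount boosted sites.

Complex both day 0 and day 28 Fab with each trimer separately, since strains look alike in stain. Without day 0 on the older trimers, you cannot distinguish boosting from existing immunity.

Incubate about 500 µg of digest with 10 µg of trimer for 16–20 hours at room temperature. Purify, stain promptly at about 20 µg/mL with equal delays, and collect 100,000–400,000 particles each. Compare days within each antigen, then combine the sites that appeared or increased on any of them.

Evidence for such misses is thin, and their frequency within H1 is unknown. If time is tight, pilot several donors and keep the trimers that add sites. Check those sites by competition assays on paired sera, and report empty sites as undetected.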